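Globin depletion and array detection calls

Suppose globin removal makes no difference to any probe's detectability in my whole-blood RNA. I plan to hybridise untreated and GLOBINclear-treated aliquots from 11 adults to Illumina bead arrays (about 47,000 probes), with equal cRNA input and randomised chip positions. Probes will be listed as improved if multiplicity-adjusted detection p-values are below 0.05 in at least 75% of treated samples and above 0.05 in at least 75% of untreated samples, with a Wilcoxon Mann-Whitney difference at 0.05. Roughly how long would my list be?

The first worry is that 47,000 probes give chance many opportunities. Your rule, however, requires detection in at least 9 of 11 treated samples and non-detection in at least 9 of 11 untreated samples. With independent calls, the worst case is a probe detected half the time. Each condition then has probability 67/2048, and both together about 0.0011. Even if every probe sat on that knife edge, you would expect only about 50. Most will be clearly present or clearly absent, and a few thousand borderline probes would yield roughly one hit. Using the same donors lowers this further, because real expression differences push both aliquots the same way. The Wilcoxon test adds little protection, since probes passing the counts will usually pass it too.

The other concern is whether errors cancel between arms. Each detection p-value is calibrated against that array's negative controls, and the adjusted cutoff depends on its other probes, so borderline calls can move together. Equal cRNA input and randomised positions leave little reason for such shifts to favour one arm in nine of eleven samples. Treated aliquots also undergo extra incubation and purification, but any consistent effect of that on detection would be part of the treatment effect you have assumed away. Labelling the arms in separate batches could create a bias, so process each donor's pair together.

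Under your supposition, expect an empty or nearly empty list, roughly zero to a few probes. Hundreds would indicate a systematic difference between the preparations.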